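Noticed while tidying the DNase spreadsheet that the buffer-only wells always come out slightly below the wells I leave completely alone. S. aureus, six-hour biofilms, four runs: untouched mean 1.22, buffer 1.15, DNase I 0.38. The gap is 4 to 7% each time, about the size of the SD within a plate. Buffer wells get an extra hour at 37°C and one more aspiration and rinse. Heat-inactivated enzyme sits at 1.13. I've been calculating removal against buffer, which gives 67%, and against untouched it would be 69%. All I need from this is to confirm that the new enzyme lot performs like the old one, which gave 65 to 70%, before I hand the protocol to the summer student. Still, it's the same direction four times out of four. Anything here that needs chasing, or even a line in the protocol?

Nothing needs chasing. The new lot removes 67%, within the old lot's 65 to 70%, and it passes whichever control you use.

The small gap is probably real, since an extra aspiration and rinse will take a little biofilm off every time. Heat-inactivated enzyme at 1.13 agrees with buffer at 1.15, as you'd expect from handling alone. Buffer is the right comparator because those wells go through the same steps as the treated ones.

If the protocol doesn't already say so, add "Calculate removal against the buffer-only wells; expect about 65 to 70%", and hand it over.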